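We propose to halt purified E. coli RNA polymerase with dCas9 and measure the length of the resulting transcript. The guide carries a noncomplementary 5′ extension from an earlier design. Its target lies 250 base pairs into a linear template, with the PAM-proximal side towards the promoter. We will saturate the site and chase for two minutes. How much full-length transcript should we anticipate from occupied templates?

Reviewer's comment. I paused over the extension, since a dangling end probably helps an enzyme peel apart a pairing when the enzyme starts from that end. Polymerase arriving PAM-distally does exactly that, and an unpaired 5′ tail then weakens the roadblock. Strengthening it in that orientation takes an extension that pairs with the displaced DNA strand and bridges the bubble.

Here, though, the promoter faces the PAM-proximal side. Polymerase runs into the protein at the opposite edge from the tail, and these 5′ changes do not affect such collisions. The authors should anticipate almost no read-through, with transcripts ending just short of the bound dCas9. They can keep their existing guide and carry out the binding and chase as written.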